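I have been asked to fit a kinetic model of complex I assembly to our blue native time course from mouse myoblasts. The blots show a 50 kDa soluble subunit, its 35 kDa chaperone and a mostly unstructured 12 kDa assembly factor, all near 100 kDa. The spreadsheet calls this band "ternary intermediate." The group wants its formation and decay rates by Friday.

Those rates depend on a label that rests on addition. The unstructured factor could carry its real complex far higher, while its own oligomers land at 100 kDa. Before fitting, I'll run dilutions of each purified protein, plus verified pairs and the trio, beside our extract and blot whole lanes for all three. If the trio runs higher, I'll quantify that position instead, provided co-immunoprecipitation agrees. Any membrane-bound intermediates will need standards in matching detergent and lipid. Laboratories disagree about such shifts, so I must check on our gels.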